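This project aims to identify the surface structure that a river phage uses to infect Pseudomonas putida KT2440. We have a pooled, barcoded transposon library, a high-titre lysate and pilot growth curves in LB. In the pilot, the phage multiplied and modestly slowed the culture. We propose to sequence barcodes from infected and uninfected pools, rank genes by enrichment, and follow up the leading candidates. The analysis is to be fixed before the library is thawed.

A ranking made straight from LB could wrongly suggest that no surface gene matters. Insertions become enriched only when their carriers outgrow the other cells. If the medium leaves sensitive cells with little receptor, most survive, and losing the receptor brings little advantage. Deeper sequencing cannot supply the missing selection.

1. We will establish killing before using the library. The parent will be grown from 10⁵ CFU/mL for 24 hours at 30°C, with and without phage at an MOI of 1. We will compare LB with MOPS minimal medium containing 20 mM acetate, calcium and iron.
2. We will calculate infected curve area divided by control area, and proceed only with a low ratio and visible clearing. Otherwise, we will try further conditions before altering the host genetically, since background can change which mutants appear.
3. The chosen medium will be used for library outgrowth, challenge, purification and every confirmation. Cells will be infected during exponential growth, because overnight cells can have a different surface.
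4. We will challenge independent pools with excess phage, alongside uninfected pools, allowing 36–48 hours in minimal medium. Each barcode's score will be the log2 ratio of its infected to uninfected read fraction. Candidates must be supported by several insertions.
5. We will streak candidates three times, retest resistance and sequence them beside the parent. Sensitive survivors will send us back to the first step.
6. We will measure unbound phage after ten minutes at an MOI of 0.01. A receptor assignment requires loss of adsorption, with both adsorption and plaquing restored by complementation.

Our rationale is that LUZ24-like phages select Psl receptor mutants of Pseudomonas aeruginosa PAO1 in acetate medium, whereas LB cuts surface Psl on growing cells about tenfold. This evidence is narrow, and experience elsewhere is mixed. The initial comparison will check whether medium matters here, and we will retain LB if it gives clearing.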